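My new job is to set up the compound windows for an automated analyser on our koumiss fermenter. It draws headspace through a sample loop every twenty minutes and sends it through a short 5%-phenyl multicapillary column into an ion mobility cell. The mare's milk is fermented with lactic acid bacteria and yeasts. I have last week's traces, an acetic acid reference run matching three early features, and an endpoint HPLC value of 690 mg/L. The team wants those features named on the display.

Automatic sampling leaves me with the same chemistry as a benchtop GC-IMS. On this phase, ethyl acetate plus diacetyl can reproduce three acetic acid features, and koumiss may well contain both. The HPLC value doesn't tell me that the cell sees the acid, since around 700 mg/L can pass unnoticed in fermented milk. Findings differ from one laboratory to another, so I have to establish what this analyser does.

I'll feed the loop each of the three compounds alone, then ethanol to locate its tail. Most important, I'll sample milk fermented without yeast, adjusted to the same pH and at least 690 mg/L acetic acid. If those windows stay empty, the acid is an unlikely source. In that case, features matching the ester or diacetyl get tentative names with the overlap noted, and the acid figure comes from HPLC.

If diacetyl shares a window and the cell can be heated, I'll step from 60 to 140 °C and keep the coolest clean separation, possibly about 120 °C. Otherwise I'll request a polar column. Either change means repeating the standards and verifying separation in alcohol-rich koumiss.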